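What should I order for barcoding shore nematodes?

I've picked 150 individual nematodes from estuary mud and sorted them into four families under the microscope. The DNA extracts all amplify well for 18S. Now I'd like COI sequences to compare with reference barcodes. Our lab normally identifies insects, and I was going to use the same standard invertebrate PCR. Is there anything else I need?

Order primers matched to your families. Standard invertebrate COI primers often fit nematodes poorly, so even excellent extracts can fail, and extra degeneracy dilutes the useful variants. Align references for each family separately and design one pair per family around the same short, informative region, with few degenerate bases and closely matched 3′ ends. Check for dimers, pool at a starting concentration of 0.2 µM each, and sequence the products. Yield is uncertain and references are patchy, so first compare the pool with your usual pair on specimens from every family.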